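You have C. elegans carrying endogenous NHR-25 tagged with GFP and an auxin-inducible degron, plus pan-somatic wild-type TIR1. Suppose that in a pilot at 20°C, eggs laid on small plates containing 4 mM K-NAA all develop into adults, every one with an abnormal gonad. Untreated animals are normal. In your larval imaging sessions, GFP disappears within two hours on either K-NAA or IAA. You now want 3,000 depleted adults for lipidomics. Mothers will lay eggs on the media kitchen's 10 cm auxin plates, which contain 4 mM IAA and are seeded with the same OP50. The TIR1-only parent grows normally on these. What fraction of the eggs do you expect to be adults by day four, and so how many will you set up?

Every pilot egg reached adulthood, which tempts me to assume nearly complete recovery. Yet NHR-25 is needed for embryonic epidermal development and molting, as well as for the gonad. Severe loss should kill embryos or arrest larvae. Adults with abnormal gonads therefore suggest that K-NAA left some protein, or removed it too late to disrupt the earliest requirements.

Does 4 mM IAA sit at the same point? With very little auxin I would get normal adults, with more I would get abnormal ones, and with sufficiently deep, early depletion I would get almost none. If both compounds already saturate TIR1 everywhere, the swap changes little. But equal plate concentrations need not give equal activity inside an egg, and IAA is the receptor's natural ligand, so it could act more strongly where entry is limiting.

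The imaging cannot settle this. It concerns larvae without eggshells, and invisible GFP can conceal different residual amounts of a transcription factor. Mothers feeding on the plates may also load their eggs with auxin, increasingly so during a long lay. The healthy TIR1-only parent largely dismisses general IAA toxicity and an inadequate lawn, but it has no degradable NHR-25. Plate diameter should matter little while food lasts.

So the pilot may occupy a narrow window that the kitchen's plates overshoot. Adding more eggs would be a poor remedy, because the survivors could be the least depleted animals, mixed with arrested larvae whose lipids would distort the comparison.

On IAA, I expect only a minority to be adults by day four, perhaps one in ten, although that is a rough guess and the direction is only more likely than not. I would therefore pour 10 cm plates with 4 mM K-NAA and set up 4,000 eggs, expecting about 90% adults, after checking one counted plate at that scale. I am reasonably confident that will supply the 3,000 needed.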